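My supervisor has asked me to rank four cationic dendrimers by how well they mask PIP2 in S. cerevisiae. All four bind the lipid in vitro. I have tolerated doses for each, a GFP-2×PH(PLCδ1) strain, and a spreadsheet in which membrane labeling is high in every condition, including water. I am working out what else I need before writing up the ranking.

I cannot call any of them inactive yet. With a full PIP2 supply, this sensor can hold its position for hours while a binder disrupts signaling, probably by protecting the lipid beneath it. I need cells with less PIP2 to spare.

I will use galactose-driven PI3K p110α to convert some to PIP3. The myristoylated version suits microscopy, whereas the CAAX version would remove too much signal. After growth in raffinose, active and kinase-dead strains will get 2% galactose for five hours, with or without each dendrimer. My essential checkpoint is intermediate labeling from the enzyme alone. Failing that, I will retune induction.

I will score more than 100 cells per condition in at least three runs, looking for dendrimers that cost the active strain more percentage points of labeling than the control. Those should also preferentially inhibit cells making soluble p110α on the same galactose plate.

This has support from just one compound, neomycin, which I will include. My ranking will describe PIP2 availability until I have measured total PIP2.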